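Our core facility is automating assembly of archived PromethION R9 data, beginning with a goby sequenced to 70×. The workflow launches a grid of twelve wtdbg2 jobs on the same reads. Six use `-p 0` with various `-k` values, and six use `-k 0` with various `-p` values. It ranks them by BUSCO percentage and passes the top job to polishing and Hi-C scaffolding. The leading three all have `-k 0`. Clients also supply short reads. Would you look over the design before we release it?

Your grid contains two families of jobs, and the ranking ignores that. The `-p 0` family seeds on ordinary k-mers, whereas the `-k 0` family seeds on homopolymer-compressed ones. The families can assemble different genes and stop at different places, so a job well down the table may supply what your winner lacks. I would rebuild the selection stage this way.

1. Retain the best job from each family. Add a job for another assembler, such as Flye, which may prove best for some samples.

2. Fix the BUSCO version, database and options, and store each job's complete gene identifiers. Have the workflow report 100 × (genes complete only in the weaker finalist) / (genes searched). This estimates the maximum gain in percentage points, and it is the main thing your ranking hides.

3. Align the two finalists and report contig breaks that the weaker one bridges. Bypass merging whenever it contributes neither bridges nor genes.

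4. In other cases, call quickmerge with the more complete finalist as query. Default to `-ml 10000` and fill in `-l` from the other finalist's N50. Expect the realised gain to fall below the estimate.

5. Evaluate every candidate at one polishing stage. Promote the merge only when it is both more complete and more contiguous than its sources, and reject it for marked extra duplication or an unrealistic genome size. Never promote on N50 alone, which rewards incorrect joins.

6. Send the promoted draft through Racon three times and Pilon three times, using short reads for Pilon. Derive haplotig purging cutoffs afresh from each sample's coverage histogram.

7. Finish with a short-read k-mer comparison for missing and redundant sequence, and have someone correct misjoins in the Hi-C map.

Keep the merge conditional, because little is known about how widely it helps, and it is untested on high-accuracy long reads. Logging step 5 will show whether it pays at your facility.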